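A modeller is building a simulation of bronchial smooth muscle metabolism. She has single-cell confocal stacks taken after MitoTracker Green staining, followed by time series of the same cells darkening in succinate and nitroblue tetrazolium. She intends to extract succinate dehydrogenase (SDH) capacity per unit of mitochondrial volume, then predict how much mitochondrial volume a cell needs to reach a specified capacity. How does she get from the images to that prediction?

Formazan accumulates at a rate set by the enzyme as it exists during the assay, including any effect of earlier labelling.

By the Beer–Lambert law, optical density is OD = εcl, where c is formazan concentration and l is path length in centimetres. Differentiating and removing background gives:

v = (OD slope with succinate − OD slope without)/(26,478 M⁻¹ cm⁻¹ × l).

If mitochondria occupy a fraction f of the cell, capacity per mitochondrial volume is q = v/f. Assuming q stays constant, a target capacity T requires a volume fraction T/q.

Now suppose the label leaves only a fraction k of native activity. The measured q is multiplied by k, and the predicted volume is inflated by 1/k. The traces can remain perfectly linear, so they cannot reveal k.

MitoTracker Green can make k less than one, even at 200 nM for 15 minutes. Neither extensive washing nor an artificial electron carrier prevents this. No general value of k is established, so she needs new measurements:

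1. Label fresh cultures with CellLight Mitochondria-GFP at the manufacturer's dose for 24 hours at 37 °C. Wash, then withdraw serum for 48 hours.
2. Image evenly labelled, separate cells in 0.5 µm slices. Deconvolve and threshold to obtain f.
3. Add 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer, pH 7.4, at 22 °C. Confirm saturation by titration.
4. Read calibrated OD at 570 nm every 15 seconds outside the nucleus. Fit the linear period, about eight minutes, with and without succinate.
5. Take optical slice thickness as l, after verifying that OD scales with it. Compute v, q and T/q.

Matrix-targeted GFP appears to leave k near one, but the evidence is narrow, so she should compare labelled, imaged cells with unlabelled sisters, using 20–30 of each. GFP also gives higher f than MitoTracker Red, and which is truer is unresolved. Her prediction therefore applies to GFP-defined volume.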